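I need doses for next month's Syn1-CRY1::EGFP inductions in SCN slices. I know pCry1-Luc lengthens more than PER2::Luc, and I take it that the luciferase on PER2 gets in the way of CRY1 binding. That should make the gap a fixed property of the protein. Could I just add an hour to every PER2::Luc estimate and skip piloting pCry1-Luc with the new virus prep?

My shortcut rests on a cause that isn't established. The gap is real, up to about an hour, but genetic background or unequal CRY1 expression could explain it as well as the fusion. If virus batches are responsible, a new prep could erase my correction.

So I need both lines recorded together on that one prep, with EGFP read at the same time after induction. Even a gap at equal fluorescence would show only that their sensitivities differ. I'll run vehicle, 1 mM and 10 mM, keeping the dose PER2::Luc ignores, and use the shifts I measure.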